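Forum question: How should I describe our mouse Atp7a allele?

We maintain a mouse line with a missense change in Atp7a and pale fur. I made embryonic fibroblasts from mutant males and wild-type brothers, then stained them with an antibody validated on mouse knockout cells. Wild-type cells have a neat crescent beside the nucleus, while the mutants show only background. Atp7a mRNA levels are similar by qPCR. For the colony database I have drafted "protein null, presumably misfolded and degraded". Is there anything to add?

Best answer: Run a Western blot before submitting that entry. The crescent is visible because much of the cell's ATP7A is crowded into the trans-Golgi network. The same quantity scattered across the cell can sink into the background. With a missense allele and normal mRNA, suspect a failure to concentrate in the Golgi before you suspect degradation. That preference comes from a small number of human lines, so test it in your mouse cells as follows.

1. Stain mutant, wild-type and knockout cells with a Golgi marker, once after chelation with bathocuproine disulphonate and separately after copper loading. Watch how faint the wild type becomes when copper disperses its protein. A Golgi signal that leaves with copper indicates regulated trafficking, and one that stays indicates trapping. No signal in either condition leaves the question open.

2. Blot equal amounts of whole-cell lysate from all three lines, with a loading control. This is the deciding step, since the band does not depend on where the protein sat. A normal mutant band means that ATP7A is present but fails to concentrate in the Golgi.

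3. If the band is weak or missing, confirm the transcript level and sequence RT-PCR products spanning the mutated exon. An apparent missense change can cause exon skipping while qPCR looks normal.

4. If protein is low and the RNA passes both checks, compare cells grown at 30 °C and 37 °C on one blot. An increase in the cooler culture supports misfolding.

5. To assess activity, express the variant cDNA in Ccc2-deficient yeast with wild-type and empty-vector controls. Check expression and growth under iron limitation. This bypasses splicing, so rescue does not prove that the mouse makes active protein.

Until then, write "not detected by immunofluorescence". Even with a normal band, only claim a vesicular or surface location after fractionation or surface labelling.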